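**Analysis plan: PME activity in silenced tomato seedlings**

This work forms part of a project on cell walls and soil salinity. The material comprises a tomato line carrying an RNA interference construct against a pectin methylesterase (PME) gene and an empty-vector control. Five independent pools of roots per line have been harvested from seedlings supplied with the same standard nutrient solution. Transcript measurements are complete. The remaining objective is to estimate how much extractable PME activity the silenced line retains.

**Choice of assay.** Comparing extracts on a common gel can miss an effect when groups differ in the ions surrounding the enzyme, as after salt treatment, because those conditions are replaced during extraction. Here both lines received the same solution, and silencing acts on enzyme production. A reduced amount of enzyme remains reduced after extraction. We will therefore use the conventional comparison on unsupplemented plates.

**Extraction.** Each pool will be ground and extracted in cold buffer containing 500 mM KCl at a fixed ratio of tissue to buffer. Cleared extracts will be assayed for protein and adjusted to a common concentration with that buffer.

**Plates.** Gels of uniform thickness will contain 0.1% highly esterified pectin, 1% agarose, 12.5 mM citric acid and 50 mM Na₂HPO₄ at pH 7.0. Triplicate wells will receive 5 µg protein in equal volumes. Every plate will carry both lines in randomized positions, a boiled extract and serial dilutions of a reference extract. Plates will be held overnight at 37°C, stained with ruthenium red, rinsed and scanned.

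**Measurement.** An analyst unaware of sample identity will record halo areas. Area will be fitted against the logarithm of reference amount on each plate, and that curve will convert sample areas to relative activity. Samples outside its range will be rerun at an adjusted loading. Plates with halos around boiled extract will be investigated and repeated.

**Comparison.** Triplicates will be averaged to give one value per pool. Log activities will be compared by Welch's t-test, and the difference will be back-transformed to a silenced-to-control ratio with a 95% confidence interval.

**Interpretation.** An interval wholly below one will be reported as reduced extractable activity. Because the assay sums all extracted isoforms active at this pH, residual activity will not by itself imply incomplete silencing.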